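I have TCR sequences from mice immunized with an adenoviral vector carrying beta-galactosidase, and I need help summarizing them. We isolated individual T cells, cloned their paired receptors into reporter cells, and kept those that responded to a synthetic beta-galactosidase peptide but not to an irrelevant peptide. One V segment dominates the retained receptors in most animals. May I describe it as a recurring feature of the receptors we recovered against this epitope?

Go ahead and describe it that way. Count each distinct clonotype once per mouse, calculate the fraction using that V segment, and show the fractions and receptor counts for every animal.

Attribution would be doubtful if the pattern came from bulk blood, where clones responding to the vector preparation mix with those recognizing the insert. That situation calls for sequencing empty-vector recipients. Each receptor in your set has already passed a test of peptide specificity, so you need no additional group to assign it to beta-galactosidase.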